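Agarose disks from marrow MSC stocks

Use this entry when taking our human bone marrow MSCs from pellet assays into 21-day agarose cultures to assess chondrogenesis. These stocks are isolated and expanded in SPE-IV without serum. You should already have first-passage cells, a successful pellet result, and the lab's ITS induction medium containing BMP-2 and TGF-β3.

1. Add 5% SPE-IV to the induction medium. Plain pellet medium can let these MSCs die in agarose, whereas supplemented cells can survive and differentiate.
2. Include it at every change through day 21. Do not assume ITS+ replaces it, because the protective component is unidentified.
3. Around day 10, compare undigested MSC disks with and without SPE-IV by live/dead staining, since only one laboratory's observations support this dose.
4. Never substitute pellets or chondrocyte gels for that check. Both stay healthy without the supplement and will give no warning.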